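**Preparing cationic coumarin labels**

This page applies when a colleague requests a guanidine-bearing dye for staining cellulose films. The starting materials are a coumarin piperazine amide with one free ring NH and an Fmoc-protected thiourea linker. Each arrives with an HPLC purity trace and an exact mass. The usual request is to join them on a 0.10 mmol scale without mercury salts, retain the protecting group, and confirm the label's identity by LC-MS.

1. Select N-ethylmorpholine (NEM) as the base for iodine activation. The familiar recipe for primary amines uses tetramethylpiperidine (TMP), but the piperazine NH is secondary. Against such partners, even bulky TMP intercepts the carbodiimide, and its adducts dominate the side products. NEM has no NH and cannot form a lasting adduct.
2. Dissolve 0.11 mmol of dye in 2–4 mL of dry dichloromethane, because water diverts the intermediate to a urea.
3. Add 30 mg of iodine, followed by 127–253 µL of NEM. Do not economize on this base, since a large excess raises the yield and Fmoc tolerates it.
4. Introduce 0.10 mmol of thiourea last, so that the intermediate forms with the amine already present. Stir at room temperature until it is consumed.
5. Look for a neutral mass of dye + thiourea − 33.99 Da, because consumption alone does not establish coupling.
6. Evaporate, take up in ethyl acetate, wash with aqueous thiosulfate to remove iodine, and purify.

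These amounts are starting points, and the evidence comes only from morpholinos. Pilot each new dye with 5, 10 and 20 equivalents of NEM.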